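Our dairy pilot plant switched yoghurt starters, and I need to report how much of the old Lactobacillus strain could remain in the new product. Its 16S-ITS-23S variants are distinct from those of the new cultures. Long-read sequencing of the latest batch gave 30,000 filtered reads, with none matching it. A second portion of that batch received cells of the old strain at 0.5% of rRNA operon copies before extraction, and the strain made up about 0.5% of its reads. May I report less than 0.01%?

Yes, that is a reasonable approximate 95% upper limit.

A zero from these long amplicons is misleading when the target amplifies poorly or gets lost during analysis. In that event, even a major community member can go unseen at high depth. Your spiked portion shows that neither is happening here: a known, small amount of the exact strain, added to the same yoghurt, came through in proportion.

1. Take relative recovery as the observed share divided by the expected share, so r = 0.5/0.5 = 1.
2. Calculate 3/(N × r), with N as the read count. This reduces to the familiar rule of three, giving 3/30,000, or 0.01%.
3. Report that the old strain was undetected, with an upper limit of about 0.01% of operon copies, and put the spike result beside it.

The claim covers that starter strain and does not extend to other lactobacilli. Since performance is uneven from one laboratory's workflow to another, keep checking with a spiked portion in future runs. This batch's report can go out as planned.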